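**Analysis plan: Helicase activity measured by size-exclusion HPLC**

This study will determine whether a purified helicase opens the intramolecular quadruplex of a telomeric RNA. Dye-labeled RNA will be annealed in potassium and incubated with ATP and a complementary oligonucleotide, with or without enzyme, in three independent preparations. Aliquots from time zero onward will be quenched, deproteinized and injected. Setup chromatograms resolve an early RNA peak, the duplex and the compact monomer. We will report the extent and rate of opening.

**Primary outcome.** We will measure loss of the monomer peak. The early peak may be intermolecular quadruplex, which could generate all the duplex while the monomer remains folded. Duplex yield would then mislead, even after control subtraction.

**Assignment.** We will inject folded RNA, preformed duplex and lithium-annealed RNA, in which the intermolecular peak should shrink. We will check recovery and correct for any differences in fluorescence between forms.

**Calculation.** Each peak will be divided by the total labeled RNA area in its injection, and all fractions will be plotted over time. For monomer fraction m, unfolding is U(t) = 1 − m(t)/m(0). The early peak will be treated likewise, and both losses compared with the duplex gain. Declining fractions will be fitted to c + A·exp(−kt), with apparent rates reported beside starting abundances.

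**Interpretation.** Evidence for selective unfolding is limited, so we assume no preference. We will claim activity on the monomer only if m falls more with enzyme across preparations. A flat m will be reported as no detectable intramolecular unfolding, and enzyme activity checked on a two-tetrad quadruplex. These measurements show net change and miss opening that reverses before capture.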